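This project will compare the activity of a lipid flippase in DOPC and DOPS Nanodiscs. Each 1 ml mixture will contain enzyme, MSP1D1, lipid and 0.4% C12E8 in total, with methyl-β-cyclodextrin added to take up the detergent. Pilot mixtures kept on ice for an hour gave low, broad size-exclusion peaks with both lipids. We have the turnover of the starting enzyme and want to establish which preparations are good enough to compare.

**Preparation.** The pilots will not be used to rank the lipids. With cyclodextrin, both form fewer, less uniform discs in the cold even though they remain fluid, probably because lipid exchange lags behind detergent capture. Longer, cooler incubation is not a dependable remedy.

We will prewarm glycerol-free mixtures for 5 minutes at 30 °C, mix in equimolar cyclodextrin at once (18.6 × 0.4 = 7.44 mM, or 7.44 µmol), and hold for 15 minutes. Only then will we chill, centrifuge at 100,000 × g for 20 minutes at 4 °C, and run cold, detergent-free size exclusion.

**Primary assessment.** We will compare peak height and width at 280 nm for equal inputs, because scaffold fluorescence varies with temperature and detergent. Accepted preparations must show enzyme and scaffold coeluting ahead of empty discs.

**Heat control.** We will resolubilise discs with detergent and substrate and compare turnover per enzyme with the starting value. Low activity in intact discs could simply reflect their lipid.

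**Uncertainty.** The cold penalty is established only for empty discs, so we will include a matched cold aliquot.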